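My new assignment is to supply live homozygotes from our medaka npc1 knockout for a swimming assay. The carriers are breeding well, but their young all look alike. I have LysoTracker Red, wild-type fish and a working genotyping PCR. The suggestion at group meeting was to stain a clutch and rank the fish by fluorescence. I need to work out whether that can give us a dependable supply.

Ranking freshly stained fish could make a useful dye look useless. In npc1-null zebrafish at 3 days post-fertilization, mutants start out only a little brighter than siblings. They become recognizable after about two hours in dye-free water, when their olfactory placodes still glow and everyone else's have dimmed. So I should be asking how long each fish holds the stain.

I can't assume the timing, or even the effect, carries over to medaka. I'll borrow the zebrafish conditions as a starting point, with 1 µM dye for one hour in the dark, three rinses, and then a dark rest in clean medium. Wild types will go through it too, to show me when normal placodes fade.

I'll house the fish individually, score their placodes at one, two and three hours, and genotype them all. For each interval, purity is mutants picked divided by fish picked, and recovery is mutants picked divided by all mutants. Random picking would give about one-quarter purity. I'll adopt an interval only if it gives nearly pure mutants in useful numbers. Otherwise, we'll rely on PCR.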